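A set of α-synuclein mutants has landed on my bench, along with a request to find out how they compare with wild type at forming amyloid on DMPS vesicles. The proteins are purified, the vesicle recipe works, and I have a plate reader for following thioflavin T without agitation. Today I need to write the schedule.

The natural first attempt is to stop once wild type flattens and compare heights. But a mutant that looks dormant or finished for 200–300 h can eventually glow upwards of 50 times brighter, overturning that order. My schedule therefore gives every protein at least 400 h, with capacity for 600 h. Wild type's plateau must occupy less than a hundredth of the detector range so later growth stays measurable. Level traces can also hide changing structure, so I'll collect baseline circular dichroism, then spectra and electron micrographs at 200, 400 and 600 h.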